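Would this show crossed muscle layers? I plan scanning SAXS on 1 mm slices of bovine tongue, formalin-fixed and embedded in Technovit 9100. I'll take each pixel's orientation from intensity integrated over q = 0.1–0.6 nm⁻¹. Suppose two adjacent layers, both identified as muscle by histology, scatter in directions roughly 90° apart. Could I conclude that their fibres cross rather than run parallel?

**Best answer:** You are inferring living architecture from a processed block, so consider what processing could counterfeit. It can shrink structures and erase signals selectively. In this resin, for reasons still unknown, collagen peaks can vanish however robust the tissue, while both myofilament peaks persist at around 1.4 times native q. That would mislead anyone measuring native spacings or locating collagen by its peaks.

Your question depends only on direction. Moving the muscle peaks from about 0.17 and 0.30 to 0.25 and 0.43 nm⁻¹ keeps them inside your integration range and perpendicular to the fibres. Shrinking the lattice won't turn parallel layers through a right angle, and you aren't using collagen peaks to identify anything.

So yes, you could conclude that they cross. Integrate as planned, and draw each fibre axis perpendicular to its equatorial scattering.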